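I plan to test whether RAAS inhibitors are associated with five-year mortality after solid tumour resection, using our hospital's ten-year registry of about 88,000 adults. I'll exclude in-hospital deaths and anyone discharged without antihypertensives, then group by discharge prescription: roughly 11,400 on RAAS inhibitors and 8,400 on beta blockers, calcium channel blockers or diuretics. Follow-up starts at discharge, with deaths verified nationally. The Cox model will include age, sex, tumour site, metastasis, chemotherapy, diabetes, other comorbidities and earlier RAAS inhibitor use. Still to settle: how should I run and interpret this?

A Cox model compares death rates among patients still at risk, counting from a shared starting point. Drug studies can go wrong when patients must survive some time to be classed as users, but here both grouping and follow-up begin at discharge, so neither group gains that advantage. Comparing two treated groups also reduces differences in hypertension and access to care.

Run the analysis as planned. Follow patients until death, five years or the last national linkage date, keeping them in their discharge groups, and decide beforehand how to assign combination prescriptions. Check covariate balance, model age flexibly and inspect Schoenfeld residuals, stratifying by tumour site if its hazards are not proportional. Report the adjusted hazard ratio, its 95% confidence interval and adjusted five-year survival. If roughly a quarter of the 19,800 patients die, the interval should extend roughly 6 to 10% either side.

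A hazard ratio below one would mean that, among treated patients surviving to discharge, RAAS inhibitor prescription is associated with lower all-cause mortality than other antihypertensives.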